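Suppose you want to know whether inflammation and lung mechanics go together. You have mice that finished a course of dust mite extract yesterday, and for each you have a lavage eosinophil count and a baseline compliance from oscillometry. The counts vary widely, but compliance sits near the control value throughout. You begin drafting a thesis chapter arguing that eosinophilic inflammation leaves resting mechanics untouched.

That argument needs a different measurement. Oscillometry can show a loss of just 3%, and a partial loop 6%, where full-range compliance has fallen by 35%. Your flat plot cannot establish normality.

In your next cohort, finish by degassing the lungs under terminal anesthesia, with five minutes on oxygen and five with the airway sealed. Inflate slowly to 40 cmH₂O, come down to −10, and take the deflation slope around 3–7 cmH₂O. Plot that against eosinophils. Expect it to fall as they rise, although that alone will not prove causation.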